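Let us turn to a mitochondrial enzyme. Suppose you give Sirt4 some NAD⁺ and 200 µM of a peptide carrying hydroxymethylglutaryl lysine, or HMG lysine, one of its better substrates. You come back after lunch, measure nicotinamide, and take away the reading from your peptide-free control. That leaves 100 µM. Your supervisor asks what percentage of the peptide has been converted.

Answer "half" and you will be about 2.5 times too high. Good substrate though it is, HMG peptide also makes Sirt4 hydrolyze NAD⁺ without deacylating anything. Your control misses that, because the peptide is the trigger. Acetyl peptide gives roughly one product per nicotinamide, but here you should multiply by about 0.4. That makes 40 µM, or 20% conversion. The factor is only loosely established, so when accuracy matters, quantify deacylated peptide by LC-MS, divide by net nicotinamide from the same reaction, and use that fraction instead.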